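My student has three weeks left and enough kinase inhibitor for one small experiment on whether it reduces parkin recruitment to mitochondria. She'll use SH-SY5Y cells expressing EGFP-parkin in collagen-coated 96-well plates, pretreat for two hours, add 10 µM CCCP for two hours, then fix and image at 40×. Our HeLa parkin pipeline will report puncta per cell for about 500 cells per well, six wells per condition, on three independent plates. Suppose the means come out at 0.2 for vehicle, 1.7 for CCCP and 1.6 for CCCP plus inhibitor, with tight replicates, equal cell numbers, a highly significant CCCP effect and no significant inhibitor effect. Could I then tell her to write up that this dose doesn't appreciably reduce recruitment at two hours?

On its face this is a useful negative: CCCP adds 1.5 puncta per cell, and the inhibitor removes only about 7% of that. Nonsignificance alone wouldn't establish equivalence, but tight replicates across three plates could give a narrow interval. Equal cell numbers argue against selective cell loss. I don't know that the inhibitor engaged its target, but a claim limited to this dose and time doesn't require that.

What bothers me is the 1.7. A cell has many mitochondria, and strong recruitment to a fragmented network should give many puncta. Why would my positive control give fewer than two? SH-SY5Y cells have little cytoplasm compared with flat HeLa cells, and by two hours parkin-coated mitochondria often gather near the nucleus. A pipeline tuned on HeLa could be merging them into one or two objects at 40×. If so, a cluster holding half as much parkin would still count as one, and substantial inhibition could leave the count unchanged.

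Alternatively, only a minority of cells might respond, each with many puncta, in which case the count could be informative. Or the pipeline might be missing most of the signal. The means can't distinguish these. The highly significant CCCP effect shows that I can tell recruitment from none, but not that I can detect a partial reduction, and a saturated count would give tight replicates too.

So the risk is that the readout stops tracking the amount recruited. Fortunately, dealing with that needs no extra inhibitor. The same images can give the fraction of each cell's EGFP-parkin intensity concentrated in puncta or clusters, which doesn't depend on separating touching objects.

I'm confident I couldn't tell her to write that conclusion from these counts alone, although merging remains only a suspicion. Before she uses the inhibitor, I'll have her run a short CCCP-only time course to confirm that the intensity fraction, in unsaturated images, resolves partial recruitment. She can then run the planned experiment with that readout, and report a negative if its confidence interval excludes an appreciable reduction.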